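Choosing a Cre-to-tTA converter for inducible APP expression in mice

A Cre-dependent tTA converter lets CreER switch on a tetO transgene such as amyloid precursor protein (APP). With tetO-APP and either CaMKIIα-CreER or Thy1-CreER, ztTA gives no detectable human APP in young adult cortex after tamoxifen, while ROSA-LNL-tTA raises total APP to two to three times endogenous in cortex and hippocampus. Use ROSA-LNL-tTA for these crosses.

Reporter performance can mislead here. ztTA is reportedly the more efficient converter with a fluorescent reporter and remains reasonable for that use. Why it fails with APP is unknown. A defective or silenced stock has not been excluded, so a fresh stock might work. The ranking is not established for constitutive Cre, other responders or older mice.

Pilot the complete cross before expanding the colony. A workable design uses mixed B6;ICR mice heterozygous for all three alleles, about four per group. At eight weeks, give freshly made tamoxifen at 180 mg/kg intraperitoneally daily for five days, and harvest 14 days after the first injection. Allow for deaths: in a related cross, losses after this regimen are about a tenth of young adults and half of year-old mice.

Blot about 30 μg of RIPA-extracted protein, using 6E10 (1:3000) for human APP, Y188 (1:5000) for total APP and anti-GAPDH (1:5000). Fold expression is total APP/GAPDH divided by the nontransgenic mean ratio. Judge leak in uninduced triple transgenics, because CaMKIIα-CreER without tamoxifen activates a hippocampal Cre reporter yet gives no detectable transgenic APP there, although blots could miss sparse cells.

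Probe induced and uninduced cortex with 6E10 alongside positive and nontransgenic lysates. If expression requires induction and suffices, keep the converter. If uninduced triples express, test mice lacking CreER. If only the positive lysate reacts, confirm genotypes and test stop-cassette excision by PCR. Without excision, check induction and driver; with excision, check tTA and responder, or change converter.

Even a working converter may give too little APP for rapid plaque formation. The usual target of five- to tenfold expression is a rule of thumb that depends on the mutations. Whereas tetO-APP is Swedish/Indiana, the directly Cre-dependent R26-APP allele is Swedish/Iberian. With Nestin-Cre or CaMKIIα-CreER, R26-APP homozygotes reach three- to fourfold, with first plaques after about nine months of expression. Heterozygotes reach about twofold and, with Nestin-Cre, lack plaques at a year.

If you need both Cre control and first plaques within a year, use R26-APP homozygotes with one of those two drivers. If you need tetO-APP under CaMKIIα-CreER or Thy1-CreER and cannot run the pilot, choose ROSA-LNL-tTA.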